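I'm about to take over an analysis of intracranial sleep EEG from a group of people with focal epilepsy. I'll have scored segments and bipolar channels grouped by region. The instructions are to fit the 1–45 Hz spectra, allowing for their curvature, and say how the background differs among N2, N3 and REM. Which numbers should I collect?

I'd instinctively grab the exponent, but with a knee in the model it will be almost equal across these stages. What distinguishes N3 is its lower bend. From log10 P(f) = b − log10(k + f^χ), I therefore need the knee frequency, k^(1/χ).

Refitting with k at zero gives the straight-line exponent, which separates all three stages and would do about as well for mere classification. However, a lower bend alone can steepen that line. Since I'm describing the spectra, I'll compare knee frequencies and list both exponents next to them.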